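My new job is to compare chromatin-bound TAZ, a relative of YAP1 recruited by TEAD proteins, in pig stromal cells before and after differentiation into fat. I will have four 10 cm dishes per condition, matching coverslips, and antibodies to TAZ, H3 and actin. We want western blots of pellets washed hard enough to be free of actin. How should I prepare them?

An indirect attachment has to last through a rough cleanup here. Whenever preparation comes before measurement, the frailest associations go first, and sturdy controls give no warning. I remember that RNA–DNA hybrids at freshly induced yeast genes can be missed in purified DNA, probably because they fall apart during extraction, even as a control gene reads well.

H3 would be my reassuring control, and TAZ the casualty. Both pellets could read low, and I might decide that differentiation changes nothing. That is only a suspicion for pig TAZ. Even YAP1 washes out badly in some labs and little in others, and nobody knows why.

I'll borrow the YAP1 approach: ordinary fractionation, checked by immunofluorescence, for nuclear location, but crosslinking of intact cells before harsh washes. Rinsed dishes get fresh 1 mM DSP in PBS for 30 minutes at room temperature, then about 30 mM Tris for 15 minutes. I'll extract in buffer containing 6 M guanidine, rinse the pellet five times, and withhold DTT until the final 10 minutes at 70°C. Actin should be depleted. A dish without DSP will test for washout, and the coverslips will tell me whether imaging gives the same trend.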